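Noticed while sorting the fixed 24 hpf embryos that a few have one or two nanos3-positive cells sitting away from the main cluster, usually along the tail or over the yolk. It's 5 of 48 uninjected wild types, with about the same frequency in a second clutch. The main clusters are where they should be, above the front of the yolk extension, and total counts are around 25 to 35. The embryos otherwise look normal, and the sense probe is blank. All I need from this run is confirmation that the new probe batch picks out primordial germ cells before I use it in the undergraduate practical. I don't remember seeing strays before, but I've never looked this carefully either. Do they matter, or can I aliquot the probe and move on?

Go ahead and aliquot it. A few stray primordial germ cells are normal in wild-type zebrafish, and one or two in about 10% of embryos is unremarkable. These cells start from several positions and migrate a long way, so the occasional one gets left over the yolk or ends up in the tail. They still express nanos3, so a good probe should find them.

Everything you needed from this run is there: clusters above the front of the yolk extension, the expected 25 to 35 cells and a blank sense control. The similar frequency in a second clutch fits ordinary background, and looking more carefully is enough to explain why you noticed them this time. No further validation is needed.

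Make single-session aliquots in RNase-free tubes and keep them at −80 °C, or at −20 °C if the probe is already in hybridization buffer. Write down the dilution and color development time from this run so that you can plan the practical around them.

Keep these embryos as well, stored in glycerol at 4 °C in the dark after postfixing. They will make a useful reference and a backup for any group whose staining fails. Set the five with strays aside, since students are likely to spot some of their own, and they make a nice illustration of how germ cells find the gonad.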